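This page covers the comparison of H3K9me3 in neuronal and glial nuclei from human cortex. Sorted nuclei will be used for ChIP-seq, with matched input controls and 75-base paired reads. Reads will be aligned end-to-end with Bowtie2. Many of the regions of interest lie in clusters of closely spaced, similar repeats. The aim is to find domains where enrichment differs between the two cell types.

A hasty analysis might dismiss signal in these clusters as false splicing and discard real enrichment.

1. Confirm the alignment mode. Spurious introns between neighboring repeats arise when STAR or HISAT2 splits RNA-seq reads, and those data need an EASTR screen. Bowtie2 aligns these DNA reads without splicing, so it reports no introns.

2. Skip the junction screen, because there is nothing for it to remove.

3. Apply the usual duplicate and mapping-quality filters, which limit amplification bias and ambiguous placement.

4. Call broad domains against input to account for background, and compare the cell types as usual.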